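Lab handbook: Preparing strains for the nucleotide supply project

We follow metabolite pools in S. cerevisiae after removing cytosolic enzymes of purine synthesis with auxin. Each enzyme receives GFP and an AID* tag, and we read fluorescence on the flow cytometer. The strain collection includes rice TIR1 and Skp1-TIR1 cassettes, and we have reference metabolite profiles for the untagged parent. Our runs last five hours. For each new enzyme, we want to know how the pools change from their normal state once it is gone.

1. Begin with Skp1-TIR1. Our question requires a normal starting level, and plain TIR1 can remove roughly 30% of a target without auxin. One might expect the fusion to be faster and leakier, given easier ligase assembly and its record in fission yeast. In budding yeast it tends to be slower and tighter. Reserve plain TIR1 for urgent depletion, where it can clear a nuclear target in about 20 minutes instead of two hours.

2. Use a medium-strength promoter, because abundant receptor promotes basal degradation.

3. Tag a terminus that activity does not depend on. Consider Cup1 at the degron's outer end, since it can protect the baseline. Validate any other cap separately, as caps are not equivalent.

4. Calculate leak = 1 − F(receptor)/F(no receptor), using background-subtracted fluorescence from untreated, identically tagged strains. This separates receptor-driven loss from the tag's own effect on signal.

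5. Add 1 mM of the auxin NAA in early log phase and record F(t)/F(0). Dose the receptor-free strain as well, because GFP signal can sag without targeted degradation.

6. Follow cytosolic enzymes for several hours, allowing about three for the fusion. Nuclear proteins go sooner and need readings every few minutes with plain TIR1.

7. Retain the design with the lowest leak that still finishes in time, since extra speed is of no use if it spoils the starting state.

8. Compare enzyme abundance and metabolites in tagged and untagged strains without auxin. Even with the fusion, a tag can alter both in cells that grow well.

9. If a strain moves to production work, test induction on both sides of the diauxic shift. Early removal suits competing enzymes, but arresting growth before the pathway is induced can halve the titre or worse.

10. Repeat steps 4 and 5 whenever the species, fusion design or TIR1 variant changes. Our default rests on sparse GFP reporter evidence, and its mechanism is unexplained.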